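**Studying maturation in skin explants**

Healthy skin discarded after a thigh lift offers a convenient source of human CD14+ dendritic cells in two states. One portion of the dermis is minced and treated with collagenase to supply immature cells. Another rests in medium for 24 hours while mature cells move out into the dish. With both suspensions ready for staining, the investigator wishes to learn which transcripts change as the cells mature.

Sort CD14+CD1c+ cells from both suspensions, after excluding autofluorescent cells. The CD14+ cells that leave dermis are essentially this dendritic subset, whereas digestion also frees CD1c− macrophages that otherwise stay put. A gate on CD14 alone thus makes macrophage transcripts seem to fall and dendritic transcripts seem to rise. Discarding CD1c+ cells as contaminants is worse still, since it removes the migrating population itself. Published findings are not uniform, so confirm that your CD1c− cells persist in the explant and do not turn CD1c+ during a day's separate culture.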